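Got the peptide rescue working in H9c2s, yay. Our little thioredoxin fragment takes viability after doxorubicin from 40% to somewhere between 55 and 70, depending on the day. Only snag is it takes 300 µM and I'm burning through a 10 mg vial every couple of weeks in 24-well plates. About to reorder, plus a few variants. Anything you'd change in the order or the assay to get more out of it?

Nice result! Move to 96-well plates first, since 100 µL instead of 500 µL gives you five times as many wells per vial.

For the order:

1. Ask for acetate or hydrochloride salt at 95% purity or better. The default trifluoroacetate can reduce viability at this dose and may be masking some rescue.
2. Buy 50 to 100 mg of one lot in 2 to 5 mg vials, with net peptide content measured and the same termini as your current batch.
3. Get about 5 mg of each variant in the same salt. I'd try an acetylated, amidated version for stability if yours is uncapped, a cell-penetrating version for potency, and a cysteine-to-serine control. Cap any variant with terminal cysteines, since free ends may make it toxic at this dose, and test each without doxorubicin first.

For the assay:

1. Dissolve the peptide fresh in degassed water. Assuming it contains the active-site cysteines, variable oxidation could explain your spread, and Ellman's reagent will tell you.
2. Seed about 5,000 cells per well from subconfluent, low-passage flasks, and fill the edge wells with PBS.
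3. Compare simultaneous addition with a two-hour pretreatment across 30 to 300 µM. Reduced serum may also stretch the peptide by slowing breakdown, though you'll need to retitrate doxorubicin.
4. Use single-use doxorubicin aliquots, and calculate rescue against each plate's own controls.

Before ordering, run peptide in cell-free wells. Thiols can reduce MTT and resazurin directly, so if you see signal, wash before reading and confirm the rescue by ATP or cell counts.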